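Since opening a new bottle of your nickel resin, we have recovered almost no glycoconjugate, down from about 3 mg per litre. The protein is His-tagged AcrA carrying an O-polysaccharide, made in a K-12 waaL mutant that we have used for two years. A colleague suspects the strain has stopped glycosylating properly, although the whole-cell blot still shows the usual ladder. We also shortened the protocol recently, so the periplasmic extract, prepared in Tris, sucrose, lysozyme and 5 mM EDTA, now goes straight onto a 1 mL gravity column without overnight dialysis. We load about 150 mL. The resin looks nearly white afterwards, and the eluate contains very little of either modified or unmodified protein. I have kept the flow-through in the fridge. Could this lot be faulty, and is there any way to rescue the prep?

The resin is very unlikely to be faulty. EDTA in the undialysed extract has almost certainly stripped its nickel, which explains the white colour. Your load contains 750 µmol of EDTA, against roughly 10 to 20 µmol of nickel on the column. The normal ladder and the loss of both protein forms also argue against a strain problem.

Your conjugate should be in the flow-through, and is probably recoverable:

- Run an anti-His blot of the flow-through to confirm it is present and intact. Add EDTA-free protease inhibitor, and spin or filter out any precipitate.
- Dialyse at 4 °C against three changes of 3 to 4 L of 20 mM Tris, 300 mM NaCl, pH 8.0, including one overnight. This removes both free EDTA and its nickel complex. Diafiltration with a 10 kDa membrane is a faster alternative.
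- Add 10 mM imidazole and bind to 1 to 2 mL of fresh resin for an hour with gentle mixing, since glycosylated protein can bind slowly.
- Wash with 20 mM imidazole and elute with 250 to 300 mM, keeping all fractions until you have checked them.

The white resin can be reused. Wash it with water, apply two column volumes of 100 mM nickel sulfate, then rinse and equilibrate. Collect the washings and spent dialysis buffer as nickel waste.

To check the lot, test a little unused resin with a known His-tagged protein in EDTA-free buffer. It should stay blue-green and bind normally. If it fails, send us the lot number. If it works but your dialysed material still will not bind, check for tag loss with an anti-AcrA blot and recover the conjugate by anion exchange.

For future preps, restoring dialysis is the most dependable fix. To keep the shorter protocol, use an EDTA-tolerant nickel resin, or add 10 to 20 mM MgCl2 to the clarified extract and trial a small portion first, as protection may be incomplete.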